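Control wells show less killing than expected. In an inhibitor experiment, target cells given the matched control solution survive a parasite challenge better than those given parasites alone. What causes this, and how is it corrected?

Most likely, the control solution is itself affecting the parasites or targets.

1. Solvents such as DMSO can impair parasites. Use a stronger inhibitor stock and keep solvent equal throughout, ideally at 0.1% or less.
2. Control salts or sugars can suppress killing, possibly osmotically. Substitute them for the medium's NaCl instead, or change the control compound. In potassium experiments with amoebae, even NaCl or choline chloride can protect at 50 mM added, so titrate every salt from a few millimolar and compare IC50s.
3. The addition may shift pH, cool wells or dilute parasites. Match pH, temperature and final volume.
4. Parasites settle and deteriorate during dispensing. Resuspend often and vary the plating order.

To distinguish these, titrate the control against equal volumes of medium, confirming death by microscopy to exclude readout interference. Dose-dependent protection implicates the solution, while its absence suggests handling. Calculate inhibition against the matched control, and report parasites alone alongside it.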